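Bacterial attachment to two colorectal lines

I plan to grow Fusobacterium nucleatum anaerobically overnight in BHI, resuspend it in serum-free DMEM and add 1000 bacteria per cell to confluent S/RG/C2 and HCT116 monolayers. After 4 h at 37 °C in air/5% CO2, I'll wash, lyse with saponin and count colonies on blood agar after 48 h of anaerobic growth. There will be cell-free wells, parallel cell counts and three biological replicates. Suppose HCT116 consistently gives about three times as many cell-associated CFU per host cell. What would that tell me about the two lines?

I'll start with the air, because I'm counting survivors of an anaerobe after four hours in oxygenated medium. Some will probably die, and DMEM can generate a little peroxide. But F. nucleatum tolerates hours of oxygen reasonably well, especially in dense suspensions like this one, and its outer membrane adhesins don't need active growth to bind. A shared loss would lower both counts and leave the ratio intact. To create the whole result, bacteria would have to survive three times better with HCT116. Some difference in shelter is possible, but that much seems unlikely with the same inoculum, medium and timing.

Next I wonder whether serum-free DMEM, the heavy inoculum and washing could strip one monolayer more than the other. Four hours without serum is mild, though, and I would need to lose about two thirds of the S/RG/C2 cells unnoticed. A look at the washed wells would reveal that. The plastic can hold bacteria too, but confluent cells cover most of it, and the cell-free wells indicate how much it could contribute.

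Then there is saponin, which might affect recovery. It acts on cholesterol-rich host membranes and should largely spare the bacteria. Incomplete lysis or clumping could turn several bacteria into one colony, but thorough mixing should keep any difference between lines well below threefold. Both lysates then get the same blood agar and anaerobic recovery.

I would read the result as HCT116 retaining about three times as many viable F. nucleatum per cell under these conditions, most likely through greater attachment, uptake or both. The absolute counts may understate association, but the comparison should stand. It doesn't identify a receptor or separate surface bacteria from internal ones, for which I would add antibiotic protection or inside/outside staining.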